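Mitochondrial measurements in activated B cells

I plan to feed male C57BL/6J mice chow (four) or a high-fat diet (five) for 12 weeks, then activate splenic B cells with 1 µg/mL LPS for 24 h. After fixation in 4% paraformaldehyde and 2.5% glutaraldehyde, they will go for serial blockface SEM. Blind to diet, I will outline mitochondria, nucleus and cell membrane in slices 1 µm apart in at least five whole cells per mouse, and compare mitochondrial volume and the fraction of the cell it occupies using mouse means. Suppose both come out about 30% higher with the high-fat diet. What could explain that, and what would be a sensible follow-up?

The likeliest explanation is that activated B cells from high-fat-fed mice have a larger mitochondrial compartment, through increased biogenesis, reduced mitophagy or swelling. A sensible follow-up is to measure mitochondrial content and respiration in both resting and LPS-activated cells from a new cohort.

Because volume and volume fraction rise equally, cell size is about unchanged and cannot explain the result. Slices 1 µm apart will miss some small mitochondria, but evenly spaced sections still estimate total volume without systematic bias. Roughly seven to ten sections per cell, averaged over at least five cells, add some sampling noise in both groups but would not favour either diet. Blinding and using mouse means keep the comparison fair.

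Start with the existing images, where a pale matrix and disrupted cristae would suggest swelling. More mitochondrial DNA, citrate synthase activity and maximal oxygen consumption per cell would indicate extra functional mitochondria, while reduced mitophagy flux would point to slower clearance. The resting cells will tell you whether the diet changes mitochondria beforehand or alters their expansion on activation.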